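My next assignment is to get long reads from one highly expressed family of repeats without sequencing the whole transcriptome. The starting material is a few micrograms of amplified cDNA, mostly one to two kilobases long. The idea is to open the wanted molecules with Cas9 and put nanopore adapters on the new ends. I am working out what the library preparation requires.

Ordinarily I'd rely on phosphatase to silence the background, but that leaves a huge supply of 3′ hydroxyls in cDNA. They apparently still take up adapters, which then clog upward of half the pores.

So my first reaction must be terminal transferase with ddGTP, making the old ends unligatable. Only after inactivation and cleanup will I remove phosphates and cleave. Before tailing, I'll also clear Cas9 away with a protease that I can heat-kill, for around four times the reads. Evidence is narrow, so I'll confirm that adapter signal is nearly gone once sequencing starts.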